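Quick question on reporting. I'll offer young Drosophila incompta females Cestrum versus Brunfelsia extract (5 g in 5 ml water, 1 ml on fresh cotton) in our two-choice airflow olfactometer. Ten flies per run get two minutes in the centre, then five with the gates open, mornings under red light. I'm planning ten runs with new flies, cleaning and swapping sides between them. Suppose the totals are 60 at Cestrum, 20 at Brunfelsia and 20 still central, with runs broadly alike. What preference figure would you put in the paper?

Picture the run as a female experiences it. She is transferred into an unfamiliar chamber, has two minutes to settle, and then has five minutes to walk towards one of two airstreams. Red light gives her little to see, so she relies mainly on smell and airflow. As a Cestrum flower specialist, she has good reason to attend to those odours, and seven minutes is too short for her hunger or thirst to change much.

She might still be startled when the gates open, or meet odours that are poorly delivered or mixed, and simply run into whichever arm is nearest. But that would push the counts towards an even split, or leave most flies in the centre. Here 80% choose, and they divide three to one. An airflow imbalance would favour one physical side, so it could not produce a similar Cestrum excess across runs with the sides swapped. Both arms also carry the same volume of aqueous extract on fresh cotton, so she should meet similar humidity in each.

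She could also follow her companions. Cleaning removes traces of earlier groups, though, and strong following within a group would produce lopsided runs, sometimes in opposite directions. Your broadly similar runs argue against it being important.

I would report that 75% of responding females chose Cestrum (60 of 80), giving a preference index of (60 − 20)/(60 + 20) = 0.50, and state alongside it that 20 of the 100 flies made no choice. Give the formula, because including those flies in the denominator yields 0.40, and take the confidence interval from the ten runs. Describe the result as a preference for Cestrum extract over Brunfelsia extract, which is the choice she was offered.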